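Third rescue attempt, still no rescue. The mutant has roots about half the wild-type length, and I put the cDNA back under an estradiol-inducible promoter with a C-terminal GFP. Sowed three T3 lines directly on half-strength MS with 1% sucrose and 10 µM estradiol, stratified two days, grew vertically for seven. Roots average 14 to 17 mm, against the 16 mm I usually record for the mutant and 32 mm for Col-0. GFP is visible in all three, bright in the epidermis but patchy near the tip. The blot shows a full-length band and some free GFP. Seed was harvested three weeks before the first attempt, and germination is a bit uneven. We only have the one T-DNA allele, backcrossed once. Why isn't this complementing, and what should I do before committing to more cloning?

My best bet is too little expression in the root meristem, given the patchy GFP there. Next come interference from the tag, then a second mutation causing the phenotype, quite possible with one allele backcrossed once.

Grow the lines, mutant and Col-0 together, with and without estradiol, since historical lengths could hide partial rescue. Germinating on estradiol can itself stunt seedlings, though 10 µM may be harmless, so sow some mutant and Col-0 on it to check. For the main comparison, stratify for four days, germinate without estradiol, transfer equally sized seedlings to fresh 0, 2 and 10 µM plates, and measure new growth. Image the tips with propidium iodide too.

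Meanwhile, order a second allele and genotype about fifty short-rooted F2 seedlings from the backcross. All should be homozygous for the insertion, although that won't exclude a tightly linked mutation.

If the genetics holds and rescue still fails, clone an untagged genomic fragment with its native promoter, which addresses both expression and tag.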